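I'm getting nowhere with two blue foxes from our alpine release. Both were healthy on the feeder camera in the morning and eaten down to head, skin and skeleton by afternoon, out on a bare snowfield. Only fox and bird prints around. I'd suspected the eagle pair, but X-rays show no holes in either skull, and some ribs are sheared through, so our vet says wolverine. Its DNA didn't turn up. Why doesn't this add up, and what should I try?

Your eagles are still the best bet, and the evidence may be inside the foxes' mouths. It doesn't add up because neither finding excludes them. Golden eagles often kill by driving talons into the chest or neck, leaving the skull intact, and their beaks can snip through fox ribs. A daytime death in the open, with the skin and skeleton left behind, fits them well.

The main alternative is that the foxes died another way and birds scavenged them, though that is unlikely for two apparently healthy animals. Wolverine comes last. It would usually crush bones and carry off or cache the carcass, and it should leave tracks wherever a fox does. The missing DNA counts only a little, since swabs often fail.

I'd try these in order:

1. Open the mouths, noting whether the jaws were closed, and look right back to the throat. A fox may bite its attacker, and feathers can remain after the wounds are eaten. Photograph any in place, remove with clean forceps, store dry and have them identified, since foxes eat birds and ravens leave feathers. An empty mouth excludes nothing.

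2. Swab before skinning. Sample wound edges and cut ribs, and request a golden eagle assay, since a mammal test would miss it. Ask about testing the existing extracts too. A positive shows contact, which could include feeding.

3. Have the vet skin the head, neck and shoulders and examine the whole pelt from inside, against a light, especially the nape. X-rays miss skin wounds. Bruising around a puncture indicates injury in life. Look for three talon holes opposed by a fourth, versus paired canine marks with crushing.

4. Examine the ribs under magnification. Beaks tend to leave notches and ragged snips, while teeth leave pits and furrows. Either shows only who fed.

5. Check site photos for wing marks, plucked fur, droppings and a fox trail that ends in a scuffle. Eagle prints are roughly hand-sized, much larger than a raven's.

Bruised talon wounds mean an eagle kill. Eagle feathers in the mouth alone make it probable, if nothing suggests another killer. If you find neither, submit the remaining tissue, including brain, for disease testing, especially avian influenza, and record the cause as unresolved.

Meanwhile, add a wide-angle camera and provide cover at the feeders, such as rock piles or entrance tunnels. Move any exposed feeder closer to shelter and clear away scraps, because the pair may have learned to hunt there.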